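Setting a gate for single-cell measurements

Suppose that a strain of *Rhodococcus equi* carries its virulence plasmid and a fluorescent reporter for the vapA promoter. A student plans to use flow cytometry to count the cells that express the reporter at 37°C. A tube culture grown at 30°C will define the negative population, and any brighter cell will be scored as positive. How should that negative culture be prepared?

Grow it in a glass tube. Cool incubation alone is insufficient, because some disposable plastic tubes activate vapA at 30°C. Strongly inducing polypropylene lifts the native transcript to about 70 times its level in glass. A reporter that follows the gene would push the gate upward, causing expressing cells to be scored as negative.

Before adopting a plastic lot, divide one starter among at least three of its tubes and three glass tubes at 30°C, plus glass at 37°C, and compare fluorescence after 18 hours. Set the gate on the 30°C glass culture.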